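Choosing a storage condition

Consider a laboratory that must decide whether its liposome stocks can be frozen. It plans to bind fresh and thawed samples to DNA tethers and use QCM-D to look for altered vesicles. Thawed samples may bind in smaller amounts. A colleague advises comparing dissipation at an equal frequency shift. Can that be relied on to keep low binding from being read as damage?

Yes. Reading at equal |Δf| cancels the drift in ΔD/|Δf| that tethered samples share. For DNA-tethered liposomes of 25–100 nm radius, this ratio rises by around 40% over each tenfold fall in frequency shift. An unchanged sample that binds a third as much would thus finish with a ratio almost 20% higher, and freezing could be rejected for no good reason. Linear extrapolation to zero leaves the problem in place, because different fitting windows yield different intercepts.

Bring both samples into the same running buffer, and use identical tethers, overtone and frequency normalization. Set both signals to zero immediately before binding. Select a shift well above noise that even the poorest binder attains, and record ΔD there for replicate runs. Measure vesicle size too, since a remaining difference may reflect either size or softness.

If thawed and fresh samples agree within replicate scatter, freezing passes this test, however different their final signals. If they differ consistently, conclude that the vesicles have changed and choose another storage condition.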